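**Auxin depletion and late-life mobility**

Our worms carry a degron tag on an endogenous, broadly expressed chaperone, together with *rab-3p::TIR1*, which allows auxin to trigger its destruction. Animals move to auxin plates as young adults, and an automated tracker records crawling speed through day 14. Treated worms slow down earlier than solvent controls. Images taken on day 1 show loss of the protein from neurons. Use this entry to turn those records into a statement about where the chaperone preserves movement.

Depletion happens wherever TIR1 is made, and day-1 images cannot establish that for a two-week experiment. The *rab-3* promoter can become active in the intestine from about adult day 5. Evidence comes from a few reporter and RNAi lines, so test your own TIR1 construct before crediting neurons.

1. Image a reporter for the promoter on days 1, 5, 10 and 14, especially in the posterior intestine. Compare it with equally old nontransgenic animals, since the gut fluoresces on its own.
2. Challenge the actual TIR1 line with degron-tagged targets in intestine, hypodermis and muscle. Use ubiquitous TIR1 as a positive control and no TIR1 as a negative control. Amounts of TIR1 too low to image may still degrade protein.
3. Measure loss of a fluorescent degron reporter inside and outside neurons in old adults, with and without auxin. Give this step priority, because a line that passes every test when young may deplete intestinal protein for most of the recording period.
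4. Run tagged animals lacking TIR1 through the same assays, confirming that auxin leaves their speed unchanged. This detects effects independent of TIR1, but cannot reveal leakage from a transgene they do not carry.
5. Deplete the chaperone directly with an intestinal TIR1 line, verifying both depletion and specificity at the same ages. Similar slowing means gut depletion could explain the original result, though neurons might also matter. Normal speed despite good depletion favors neurons.
6. Name neurons alone only when depletion remains neuronal through day 14 or independent evidence rules out the other tissues. Otherwise, write that the chaperone is needed in TIR1-expressing cells, which may include the aging intestine, and that a neuronal requirement remains unproven.

The risk is lower for measurements completed in young adults and for proteins absent from the gut. Neither exception covers this experiment.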